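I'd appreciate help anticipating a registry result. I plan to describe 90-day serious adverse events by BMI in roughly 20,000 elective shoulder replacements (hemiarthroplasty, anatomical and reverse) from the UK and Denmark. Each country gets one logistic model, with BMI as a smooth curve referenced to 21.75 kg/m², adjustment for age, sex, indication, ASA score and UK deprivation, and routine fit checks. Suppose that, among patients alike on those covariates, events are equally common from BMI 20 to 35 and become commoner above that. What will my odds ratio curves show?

Pooling operations could matter if, for example, heavier patients more often received reverse replacements and these carried more risk. However, the supposed pattern already describes patients alike on the listed covariates, whatever operation they received. Any contribution from operation type is contained in that pattern, which is what the models estimate. It could affect a causal interpretation, but does not change this descriptive prediction. The same holds for ASA score partly reflecting obesity.

Smoothing is the other consideration. A spline rounds off a corner, so the rise may appear to start slightly before 35, with small ripples below it. With events in roughly a few percent of patients, there should be several hundred or more overall, enough to outline the shape, although few will lie at extreme BMI. The reference of 21.75 sits on the flat stretch, so it introduces no systematic offset.

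Both curves should therefore stay near an odds ratio of 1 from BMI 20 to 35, equalling 1 exactly at 21.75, and then climb above 1. Confidence intervals will widen at high BMI, especially in the smaller national cohort, where a modest rise may remain statistically uncertain. The supposition makes no prediction below BMI 20.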